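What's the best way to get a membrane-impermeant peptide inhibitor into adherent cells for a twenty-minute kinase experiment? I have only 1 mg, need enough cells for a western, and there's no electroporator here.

I'd permeabilize the cells with a little digitonin and run the experiment with the peptide in the buffer. This reaches nearly every cell, which matters for a western, and uses very little material. For a 2 kDa peptide, 1 mg makes 10 mL at 50 µM, enough for about 16 wells in 12-well plates with two 300 µL additions each. One well usually supplies a lane or two.

- Prepare a buffer of 120 mM potassium glutamate, 20 mM HEPES at pH 7.2, 5 mM MgCl2, 1 mM EGTA, 2 mM ATP and 0.1 mM GTP. Buffer calcium to a suitable level if your kinase needs it.
- Titrate digitonin from 10 to 50 µg/mL on spare wells, and choose the lowest dose that makes over 90% of cells trypan blue positive in five minutes without detaching them.
- Rinse the cells, permeabilize for five minutes with peptide present, then switch to detergent-free buffer with peptide for the stimulation. Try 10 to 50 µM, since inhibitors usually need well above their in vitro Ki.
- Stop by removing the buffer and adding hot SDS sample buffer. Include vehicle and, ideally, an inactive peptide control.

The main risk is that soluble kinases and substrates leak out over twenty minutes. Before spending any peptide, check that your phosphorylation response survives permeabilization, and blot the supernatant for the substrate.

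If the response is lost or you need intact cells, use glass bead loading. Cover the cells with a minimal volume of concentrated peptide, sprinkle on roughly 100 µm beads, tap the dish, rinse and allow a short recovery. Scrape loading also works if the cells can tolerate detachment. Both load only part of the population, so check with fluorescent dextran and expect partial inhibition on the blot.

For repeated experiments, a myristoylated or TAT-linked version is more convenient, though it needs its own matched control.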